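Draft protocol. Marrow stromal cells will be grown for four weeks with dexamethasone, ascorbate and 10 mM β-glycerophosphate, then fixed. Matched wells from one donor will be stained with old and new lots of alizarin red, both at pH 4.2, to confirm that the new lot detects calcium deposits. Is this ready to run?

Comments. Unequal dye acidity would be the usual concern, but the pH is matched.

The generous supplement stands out, because forcing growth can degrade the product. Thickly grown implant coatings can worsen scarring, probably through roughness. Here, abundant phosphate may yield precipitate that is mistaken for bone mineral. Reports conflict, so anyone studying bone formation should check 3 mM sodium phosphate and the calcium-to-phosphate ratio.

That error needs a claim about mineral quality, and you make none. Precipitated calcium phosphate also binds alizarin, so either deposit answers your question.

1. Grow the cultures as drafted.
2. Stain and wash both sets identically.
3. Accept the new lot if it reveals deposits as clearly as the old.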